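A sensor engineer would naturally assume that no signal means no binding. Yet devices that detect a DNA strand folding around its target can go quiet at certain temperatures while binding carries on, probably because the strand has adopted its final shape beforehand.

Microbiologists face something similar. A modified wall-digesting enzyme can spare bacteria in a nearly neutral solution, then kill them when it is made slightly more alkaline, for reasons unknown. In both fields, one test condition can conceal a real ability.

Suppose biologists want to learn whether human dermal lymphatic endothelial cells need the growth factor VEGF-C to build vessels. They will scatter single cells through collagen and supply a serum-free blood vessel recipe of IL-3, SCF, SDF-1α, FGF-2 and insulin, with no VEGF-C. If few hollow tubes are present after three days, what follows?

The inference rests on a single borrowed environment, and anything tested far from its preferred conditions can look incapable. Here the medium takes the place of temperature or acidity, and its shortcomings would be misread as a requirement for VEGF-C.

These cells do mostly form cords in that recipe, and the cords appear to come apart. But they build branched, hollow networks within 48–72 hours, still without VEGF-C, when given four drugs, although the evidence is mainly one laboratory's images. The biologists should add forskolin, SB239063 and tubacin at 10 µM each, plus 100 µM IBMX, from the first feed, refresh everything at 48 hours, and examine cross-sections for openings.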